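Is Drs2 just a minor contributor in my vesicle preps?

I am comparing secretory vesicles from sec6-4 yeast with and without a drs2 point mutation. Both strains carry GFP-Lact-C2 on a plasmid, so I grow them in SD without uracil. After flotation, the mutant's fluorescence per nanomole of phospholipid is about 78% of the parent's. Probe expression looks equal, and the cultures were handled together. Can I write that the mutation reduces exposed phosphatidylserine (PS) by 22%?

**Best answer:** You first need to know what vesicles with zero PS read in your medium. They still fluoresce, and matching expression and handling does not remove a background added to both readings. In SD it can be roughly two-thirds of the parent's signal, which would turn your 22% drop into a loss of about two-thirds. That level is not well established and its cause is unknown, so check it as follows.

1. **Add a sec6-4 cho1Δ strain with the same probe, grown alongside the others in the same medium.** It makes no PS and needs about 1 mM ethanolamine, so supplement all three strains.

2. Consider rich medium, which tends to lower the background, if you can maintain the probe and the mutant stays viable after the shift. Never carry a background value from one medium to another.

3. Accumulate vesicles for two hours at 37 °C. Lyse spheroplasts, spin at 13,000g, pellet the supernatant at 100,000g, and float the membranes through 15–30% Nycodenz. Include 0.1 M NaCl to limit sticking, but expect some background to survive it.

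4. Read fluorescence and phospholipid phosphate in every fraction. The lipid peak must track Pma1 and disappear when you omit the shift. Without a clean peak, stop. Otherwise, take fluorescence per phospholipid there and in the neighbouring fractions.

5. Divide the mutant and cho1Δ values by the parent's to get r and b. **The fraction of exposed PS remaining is (r − b) / (1 − b).**

6. Repeat with independent preparations and expect wider error bars after subtraction. Test the mutant against both controls. If it matches cho1Δ, write "no detectable exposed PS". If the controls overlap, you cannot interpret the assay.

State that you assumed equal background and a linear response, since neither is proven. Also measure total vesicle PS, because reduced supply could mimic reduced flipping.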